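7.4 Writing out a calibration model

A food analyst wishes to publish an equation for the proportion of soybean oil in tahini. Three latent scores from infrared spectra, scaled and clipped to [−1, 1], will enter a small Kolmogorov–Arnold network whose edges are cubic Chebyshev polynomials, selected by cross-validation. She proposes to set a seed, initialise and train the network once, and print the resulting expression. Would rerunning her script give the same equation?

It would. Same-seed equations for tahini can range from excellent to useless when pykan converts trained B-splines into symbolic functions. This analyst's edges are polynomials from the outset, so writing the equation merely assembles coefficients she already has. The same initialisation returns the same expression, and it follows the network almost exactly. There is no conversion to repeat.

She should proceed as proposed, measure accuracy on held-out samples as for any calibration, and publish the expression with its seed, scaling and clipping rules.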